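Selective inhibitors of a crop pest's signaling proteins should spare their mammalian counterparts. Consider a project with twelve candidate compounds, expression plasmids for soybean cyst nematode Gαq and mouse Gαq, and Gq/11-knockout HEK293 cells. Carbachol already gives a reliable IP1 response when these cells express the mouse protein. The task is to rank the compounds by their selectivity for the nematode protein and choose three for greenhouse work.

The only working response so far comes from a mammalian protein. Nematode Gαq can be silent in the same cells, leaving nothing to inhibit, and may remain so with either the chaperone RIC-8A or extra M3 receptor alone. Supply both from the outset, using 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector per 10 cm dish. Evidence is narrow and laboratories report mixed results, so compare both, each and neither against matched controls lacking Gαq. Rank compounds only after obtaining a reproducible, dose-dependent response above control.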